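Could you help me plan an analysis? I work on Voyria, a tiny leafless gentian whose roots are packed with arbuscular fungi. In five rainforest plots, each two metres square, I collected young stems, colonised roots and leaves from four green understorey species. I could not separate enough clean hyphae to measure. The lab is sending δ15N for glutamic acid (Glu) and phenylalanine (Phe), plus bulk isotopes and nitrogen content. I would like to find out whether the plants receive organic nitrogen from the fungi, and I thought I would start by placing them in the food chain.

Please examine Glu and Phe separately. Placing an organism in a food chain assumes that its Phe keeps the value of its food. In plants like yours, Phe can instead end up 10–20‰ or so above the fungus, with little change in Glu. That offsets the Glu increase made by the fungus, so you could get a trophic position of 1 or less and wrongly infer inorganic nutrition.

Begin by confirming that the stems are fungus-free and of similar age, since older, woody ones may run several per mil high.

The central calculation comes next. Within each plot, find εGlu = stem Glu − mean green-leaf Glu, and εPhe = stem Phe − mean green-leaf Phe. Judge both against the variation among your green species. With arbuscular partners, a little under 10‰ for each is plausible, though that is not a pass mark and either may be larger.

Then subtract the root value from the stem value for each amino acid. Your roots only approximate the fungus because they include plant tissue. If a root sample fails, estimate fungal Glu as green-leaf Glu + 6.5‰ and fungal Phe as green-leaf Phe − 0.7‰, but do not count that as further evidence.

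You have support for uptake if both ε values are clearly above zero and the gain over the fungus is larger for Phe. Values around zero offer none, though inorganic nitrogen could be masking some uptake.

Finally, see whether bulk δ13C, δ15N and nitrogen content tell the same story. Should you obtain clean hyphae, check that (Glu − Phe + 8.4)/7.6 + 1 gives roughly 2–3.

Word the conclusion cautiously. Direct plant–fungus measurements are scarce, the mechanism is unconfirmed, and your stems and reference leaves are different organs. You would need labelling to prove transfer, and these values cannot establish carbon supply or how dependent Voyria is.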